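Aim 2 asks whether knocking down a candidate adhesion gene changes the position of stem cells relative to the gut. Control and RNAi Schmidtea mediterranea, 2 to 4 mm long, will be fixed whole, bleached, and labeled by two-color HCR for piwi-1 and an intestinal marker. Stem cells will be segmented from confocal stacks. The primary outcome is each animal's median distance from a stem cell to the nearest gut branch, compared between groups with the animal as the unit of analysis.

Missing dim cells around the deep gut would distort these distances. All bleached animals will therefore receive DEEP-Clear S1 (30 minutes, 37°C), which improves brightness as well as deep labeling. Proteinase K is omitted because it chiefly aids penetration and contributes nothing beyond S1. Probes will be washed out at room temperature, for roughly threefold more signal than at 37°C, with irradiated and no-probe specificity controls. We will mount in ProLong Glass, as Scale S4 extinguishes the signal. Because counting accuracy is unestablished, segmentation must match manual counts in deep single planes before distances are calculated.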